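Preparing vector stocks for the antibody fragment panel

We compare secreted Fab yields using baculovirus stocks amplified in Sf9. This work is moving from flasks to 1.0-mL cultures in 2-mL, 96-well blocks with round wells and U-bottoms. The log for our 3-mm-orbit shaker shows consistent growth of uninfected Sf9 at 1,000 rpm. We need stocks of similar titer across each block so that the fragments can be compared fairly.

Amplify at 1,200 rpm, and use that speed for growth, transfection and expression too.

1. Replace the logged setting before adding virus. It supplies only about 70% of the acceleration at 1,200 rpm. Sf9 enlarge during infection and can drop out of suspension at a speed that suited them beforehand.
2. Incubate under a breathable seal at 27 °C and roughly 70% humidity for no more than about four days. Longer runs concentrate the medium.
3. Once the cells look swollen, stop the block and immediately inspect for a pellet. Count the upper liquid before and after mixing, because an increase exposes settled cells. Repeat with Hi5 if you use them for expression.
4. Check viability and seal dryness as well. Support for this speed comes from just one laboratory, and the upper limit is unknown.
5. Titer against a flask culture to confirm that the blocks perform adequately. If some stocks are weak, exclude settling first, since a second amplification at too low a speed would face the same problem.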